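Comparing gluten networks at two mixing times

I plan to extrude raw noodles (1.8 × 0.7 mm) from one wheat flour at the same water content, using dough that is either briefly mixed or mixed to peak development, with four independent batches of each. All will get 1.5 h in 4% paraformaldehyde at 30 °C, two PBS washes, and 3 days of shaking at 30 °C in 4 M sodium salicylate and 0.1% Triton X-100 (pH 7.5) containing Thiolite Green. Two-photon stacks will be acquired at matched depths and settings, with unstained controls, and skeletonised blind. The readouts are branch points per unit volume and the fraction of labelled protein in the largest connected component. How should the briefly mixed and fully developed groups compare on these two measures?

Brief mixing leaves gluten in coarse, unevenly hydrated clumps separated by protein-poor regions. Mixing to peak draws these into fine strands and films around the starch, creating junctions and joining isolated patches. Extrusion adds work to both doughs and may narrow the gap, but a single pass is unlikely to replace full mixing.

The main concern is that concentrated salicylate disrupts starch granules and can swell them even at 30 °C, while paraformaldehyde fixes only the protein. Some expansion is therefore likely. A 20% linear expansion, for example, would lower branch density by about 40% without breaking a strand. Shared expansion leaves the ranking intact, however, and stretching alone does not change connectivity. A reversal would require the developed noodles to swell or tear considerably more than the briefly mixed ones. Both contain the same starch, and a continuous, cross-linked network should resist swelling at least as well as a patchy one. Tearing is thus more likely to exaggerate the expected difference than to invert it.

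Thiolite Green also reports free thiols, which mixing can deplete, so developed gluten might stain more faintly and lose thin strands at a fixed threshold. This would matter if those strands approached background. Moderate dimming is unlikely to erase the contrast between clumps and a distributed mesh, and the unstained controls will show how much margin there is.

The fully developed noodles should therefore show more branch points per unit volume and a larger fraction of labelled protein in the largest connected component. Branch density will probably separate the groups more clearly, because the connected fraction approaches its ceiling once a network spans the sample. The absolute values describe cleared noodles, so dimensions should be recorded before and after clearing and branch densities referred to the original volume.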